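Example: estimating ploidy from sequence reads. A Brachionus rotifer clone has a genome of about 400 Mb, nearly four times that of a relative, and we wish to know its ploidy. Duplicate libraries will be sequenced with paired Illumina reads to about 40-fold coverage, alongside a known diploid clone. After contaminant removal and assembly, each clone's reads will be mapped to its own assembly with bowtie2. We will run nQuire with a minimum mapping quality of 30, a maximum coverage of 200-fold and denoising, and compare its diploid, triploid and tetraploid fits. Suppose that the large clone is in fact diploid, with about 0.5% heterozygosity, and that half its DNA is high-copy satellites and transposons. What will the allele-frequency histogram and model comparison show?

Let's ask what nQuire needs. It was developed on organisms such as yeast and Phytophthora, and assumes that most retained variants are alleles at single loci, sampled at adequate depth. We have roughly 200 Mb outside the repeats, which at 0.5% heterozygosity offers up to about a million such sites.

Could collapsed repeats swamp them? Differences between copies can mimic allele fractions of a third or a quarter. However, reads from near-identical copies assembled separately fail our mapping quality filter, while collapses of more than about five copies exceed our 200-fold cap. High-copy families mostly fall into one of these groups. Low-copy collapses and some divergent fragments survive, but they would need to supply hundreds of thousands of sites clustered near polyploid ratios to reverse the result. We would more plausibly get modest shoulders and a diffuse background, which denoising reduces.

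So we expect one dominant peak at 0.5, with a standard deviation of roughly 0.08 at 40-fold coverage, perhaps shifted slightly by reference bias. The diploid model should have the smallest log-likelihood gap from the free model in both libraries, as in the known diploid, with clearly worse triploid and tetraploid fits.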